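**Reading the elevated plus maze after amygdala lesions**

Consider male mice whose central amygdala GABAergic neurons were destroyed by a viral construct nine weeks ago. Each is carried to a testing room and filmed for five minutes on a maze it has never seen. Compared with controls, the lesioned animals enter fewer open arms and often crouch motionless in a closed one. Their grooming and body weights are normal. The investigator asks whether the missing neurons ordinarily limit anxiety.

A crouching mouse may be having a seizure or recovering from one. This ablation can produce epilepsy within one to two months, and informal observation suggests that unfamiliar places bring on attacks. Video alone misses subtle events, so record synchronized EEG in both groups at home, during transfer and, above all, on the maze. Check each motionless spell for spikes or large discharges followed by flattening. Report seizure incidence, then score the maze with and without the periods from seizure onset to EEG recovery. Any remaining deficit may still reflect chronic epilepsy rather than the neurons' normal role.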